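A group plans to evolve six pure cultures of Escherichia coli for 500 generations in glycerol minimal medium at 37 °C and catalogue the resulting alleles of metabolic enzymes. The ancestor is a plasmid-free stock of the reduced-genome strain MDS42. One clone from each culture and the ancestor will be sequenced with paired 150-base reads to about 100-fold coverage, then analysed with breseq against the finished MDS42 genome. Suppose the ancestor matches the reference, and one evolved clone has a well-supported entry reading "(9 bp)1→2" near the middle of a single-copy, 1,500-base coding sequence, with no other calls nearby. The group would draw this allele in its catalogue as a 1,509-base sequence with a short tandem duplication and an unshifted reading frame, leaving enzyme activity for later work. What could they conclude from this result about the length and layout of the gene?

The notation says that nine bases present once in the reference are present twice, side by side, in the clone. That gives 1,509 bases, provided nothing else lies between the copies. Nine is a length that makes me careful, because insertion sequences such as IS1 commonly duplicate nine bases of their target when they land. Could there be a whole element between the repeats? If so, the gene would be interrupted by hundreds of bases, and the drawing would be badly wrong.

That would require a source for the element, and MDS42 was built with its insertion sequences removed. This stock has no plasmid, the cultures are pure, and the sequenced ancestor matches the reference, so I see no credible donor. The reads also bear directly on the question. Both copies together occupy only 18 bases, so at 100-fold coverage dozens of 150-base reads should cross them with unique sequence on either side. An inserted element would produce reads running from the gene into other DNA, and could not supply reads running straight through two adjacent copies.

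Misplaced reads from a related gene are unlikely, since this sequence is single-copy. A larger rearrangement should leave other junctions or missing coverage, and there are no other calls nearby. Sequencing errors would not add the same nine bases in many independent reads. Meanwhile, slippage during replication is an ordinary way to make a short tandem duplication, and it needs no mobile element.

Nine bases add three codons' worth of sequence wherever they fall, so the downstream frame is preserved. The exact codons, including any new one formed at the join, can be read from the sequence already in hand. Whether the enzyme still works, and whether the change was selected, are separate questions that the drawing does not claim to answer.

I am confident that the allele is 1,509 bases long, with a nine-base tandem duplication near its middle and an unshifted frame. I would catalogue it as proposed, without further PCR or long-read sequencing.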